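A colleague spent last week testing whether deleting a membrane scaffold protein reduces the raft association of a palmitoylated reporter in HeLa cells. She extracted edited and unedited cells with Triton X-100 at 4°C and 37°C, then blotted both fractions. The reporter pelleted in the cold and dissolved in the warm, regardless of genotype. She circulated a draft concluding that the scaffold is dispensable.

This pattern arises because cold preserves even weak association, whereas warmth disrupts even strong association. A sizable defect could therefore go unseen, making her conclusion premature. She should add an intermediate extraction, where normal association holds but weakened association fails. Since 20°C is only a tentative starting point, she should check nearby temperatures in unedited cells and pick where release just begins. With that temperature and the incubation time held fixed, she can compare pellet/soluble ratios between genotypes, using Welch's t-test on three or more biological replicates.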